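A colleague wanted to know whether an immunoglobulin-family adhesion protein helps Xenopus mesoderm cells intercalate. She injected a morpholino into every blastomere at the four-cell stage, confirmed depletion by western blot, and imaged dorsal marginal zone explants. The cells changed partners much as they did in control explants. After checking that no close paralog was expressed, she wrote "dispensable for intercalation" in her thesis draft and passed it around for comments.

The depletion checks are useful, but "dispensable" suggests more than was tested. Injecting every blastomere lowers the protein on all sides of each exchange. If junctions win or lose by relative adhesion, that treatment may hide a substantial influence, with or without paralogs.

She should inject the same morpholino with a lineage tracer into a single dorsal blastomere at a later cleavage stage, then examine places where depleted and untreated cells mingle. The essential record is who is depleted: one or both cells losing contact, one or both gaining it, or cells bordering the quartet. An untreated quartet with depleted neighbors must not be counted as a control.

For each arrangement, she should report the fraction of quartets that keep the old contact, stall at a vertex or missort after controls have finished. The references are entirely untreated neighborhoods in the same explant and her original explants. Merging arrangements could wash out a strong effect.

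The precedent is limited to fly retina, so the outcome is open. For now, the draft should read: "Intercalation was normal after uniform depletion; effects of differences between neighbors have not been examined."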